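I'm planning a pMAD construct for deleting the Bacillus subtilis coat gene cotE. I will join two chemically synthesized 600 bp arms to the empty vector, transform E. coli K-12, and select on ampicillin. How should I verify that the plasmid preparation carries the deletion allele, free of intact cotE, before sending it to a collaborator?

You want to establish that a sequence is absent, and reading one junction ordinarily says nothing about other locations. That matters when pMAD is used in B. subtilis, where a clone can have a perfect junction yet carry the target elsewhere. Those strains need a PCR inside the deleted sequence before they count as knockouts.

Whatever the unknown mechanism, though, there must be a gene to copy. Your arms are synthetic, your vector is empty, and K-12 has no cotE. The intact gene never enters the experiment.

Ordinary plasmid verification is therefore enough. Miniprep a few colonies, check by digestion for the 1.2 kb insert, and sequence through both arms and their junction. Send one that matches the design.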